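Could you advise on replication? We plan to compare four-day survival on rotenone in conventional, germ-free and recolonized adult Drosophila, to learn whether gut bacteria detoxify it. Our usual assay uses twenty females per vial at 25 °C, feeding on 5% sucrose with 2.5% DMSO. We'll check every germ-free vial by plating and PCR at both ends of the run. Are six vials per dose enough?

Unnoticed contamination is the usual fear, but your checks on every vial cover that. Before counting vials, though, notice that you're carrying a background ingredient from animals with microbes into animals without them.

An organism deprived of its normal company often succumbs to things it would otherwise withstand. Cultured gut lining under low oxygen, for instance, can be destroyed by an ordinary level of bile, yet stay intact when resident bacteria are present too. Nobody knows why.

Your background ingredient is DMSO. If it kills only the germ-free flies, rotenone will look more poisonous to them, and you'll credit bacteria with detoxifying it. Extra vials would only make that wrong answer more precise.

In fact, 2.5% DMSO alone can kill germ-free adults within days while conventional flies tolerate it, for unknown reasons. Keeping it and adding a solvent-free control would expose the damage without recovering your dose-response curve. Move all three groups to 0.25%, using 250 µL of fully dissolved 400× stock per 100 mL. Then pilot vehicle against solvent-free sucrose for four days in each group, including the recolonized flies, whose tolerance isn't assured. Lower the solvent again if survival differs. Once it matches, run a small rotenone series and use its vial-to-vial variation to decide whether six is enough.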